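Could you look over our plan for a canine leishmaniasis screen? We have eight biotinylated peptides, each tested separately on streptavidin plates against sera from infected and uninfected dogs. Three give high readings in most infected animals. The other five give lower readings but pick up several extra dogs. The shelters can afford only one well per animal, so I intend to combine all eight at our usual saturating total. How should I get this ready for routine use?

Begin with just your three strong peptides, each at one third of the total. A dog's reading in a shared well will usually be lower than on its best peptide alone. The suspected reason is that identical peptides become scarce as neighbors, so antibodies attach by one arm and wash away. Saturating the plate does not prevent this.

High responses generally survive. Your extra dogs, detected only through low readings, are the likeliest to disappear, and the five peptides included for their sake would dilute the best three.

1. Test the trio alongside all eight individual peptides on the same sera, including those extra dogs, with identical conjugate and substrate.
2. Subtract each dog's no-peptide background, and derive a cutoff for every blend from uninfected dogs.
3. Admit another peptide only if it gains more infected dogs than it loses at equal specificity.
4. Using new sera, compare the final blend with separate wells and with your best single peptide.

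Even small blends work well in some laboratories and poorly in others, so the trio needs this check too.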